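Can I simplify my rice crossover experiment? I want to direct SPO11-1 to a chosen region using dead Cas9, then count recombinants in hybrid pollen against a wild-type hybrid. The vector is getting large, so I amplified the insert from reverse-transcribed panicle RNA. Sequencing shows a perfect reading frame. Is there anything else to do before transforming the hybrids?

**Best answer:** Yes, reclone SPO11-1 from genomic DNA with its introns. Your insert is a cDNA, and that form can leave rice spo11-1 mutants sterile even with a promoter that works for the genomic fusion. I would expect little or no stimulation from it. Lost splice isoforms or weaker expression might be responsible, but neither is proven.

Next, put the new vector into callus from seed of a spo11-1 heterozygote. Genotype the regenerants and look for restored fertility in homozygous mutants, with dCas9 alone as your negative control. Make sure the protein stays intact in anthers, or free SPO11-1 could be doing the work.

Your pollen comparison also needs a third sample, pooled from both parents and run simultaneously. Its apparent recombinants are all spurious, and over short distances they can rival the real signal. Subtract that frequency from both hybrid frequencies before dividing, and carry all three sampling errors through.

Labs have had mixed success even with working fusions, so check any gain in heterozygous offspring against guide-free siblings.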